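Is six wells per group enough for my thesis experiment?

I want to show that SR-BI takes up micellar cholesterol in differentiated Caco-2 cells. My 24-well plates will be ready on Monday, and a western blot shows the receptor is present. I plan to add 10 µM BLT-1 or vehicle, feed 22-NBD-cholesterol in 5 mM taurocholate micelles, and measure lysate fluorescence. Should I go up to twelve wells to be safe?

Accepted answer: Spend those extra wells on 21-methylpyrenyl-cholesterol. Your treatment should take away more than 60% of its uptake, whereas the NBD wells will probably stay around 100% of control however many you plate. NBD may be bypassing the receptor, although passive entry remains an inference.

Make Monday a pilot with four groups, giving each probe both vehicle and BLT-1. If only pyrene falls, that favours a specific effect. If both fall, find out whether the decrease survives removal of SR-BI. If neither does, check that your inhibitor is active.

For 80% power at a two-sided 5% level, estimate n ≈ 16 × (SD/difference)² independent cultures per group from the pyrene values. Use a t-based power calculator if n comes out small.

Don't label NBD "receptor-independent" in your thesis without trying different carriers, ezetimibe and silencing of SR-BI or NPC1L1. Mouse macrophages can take up less after SR-BI deletion, and so can Caco-2 cells given high ezetimibe doses. Not every lab sees the same pattern, so let your pilot check it.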